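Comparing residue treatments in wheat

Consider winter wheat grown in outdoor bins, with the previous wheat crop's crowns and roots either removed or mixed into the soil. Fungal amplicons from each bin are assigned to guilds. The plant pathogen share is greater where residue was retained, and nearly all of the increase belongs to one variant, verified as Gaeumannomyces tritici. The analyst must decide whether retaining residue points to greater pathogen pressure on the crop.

A guild total is informative about a crop when the fungi responsible for its change can infect that crop. It misleads when the change comes mainly from a parasite of some unnoticed plant, such as moss on the surface of an old container. Weeding does not exclude that possibility, and neither does the fungus's absence from unplanted soil. In such cases, the leading taxa's hosts are checked and the models are repeated without those taxa before any mechanism is offered.

In these bins the host question is already answered. Gaeumannomyces tritici causes take-all of wheat, so the ordinary reading stands. Discarding the variant because it dominates would discard the very response of interest.

Fit pathogen share against residue treatment, using the bin as the replicate and including any blocks. Report the effect with its confidence interval, and state that it is chiefly a response of the take-all fungus. The result points to greater pressure on wheat, and carry-over in residue is a reasonable mechanism to test. As always, read shares are relative, so score root symptoms if the conclusion is to extend to actual disease.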